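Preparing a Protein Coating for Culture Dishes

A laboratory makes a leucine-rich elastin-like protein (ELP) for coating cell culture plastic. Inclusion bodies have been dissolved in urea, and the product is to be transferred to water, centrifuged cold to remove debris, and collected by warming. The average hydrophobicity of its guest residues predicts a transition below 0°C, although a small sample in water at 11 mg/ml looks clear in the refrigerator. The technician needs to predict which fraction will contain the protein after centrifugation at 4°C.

An ELP can aggregate over a span of ten degrees or so, and near the bottom of that span most of it remains recoverable from the supernatant. Treating a predicted transition as a sharp cutoff therefore wrongly suggests total loss. A clear sample does not promise full recovery either, since it may contain early aggregates.

In this borderline state, the main control is centrifugation time. At about 17,000 g, allow for losing a fifth in a brief spin and a third in half an hour, probably because more aggregates have time to settle. These allowances rest on gel estimates for a single protein, so establish your own as follows.

1. Precipitate the ELP out of the urea with the lowest effective ammonium sulfate concentration, trying 0.4 M. Removal matters because 4 M urea can prevent the transition even at 50°C.
2. Resuspend in about 7.5 ml of cold water per gram of pellet.
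3. At this concentration, record dynamic light scattering in 2°C steps from 0°C. Note where aggregation starts and ends, treating sizes only as trends.
4. Centrifuge aliquots at 4°C for 2, 5, 10, 20 and 30 minutes, and check whether they have warmed.
5. Quantify ELP in each pellet and supernatant by densitometry, corrected for volume and dilution. Loss is pellet ELP divided by total ELP, and expected supernatant mass is input × (1 − loss).
6. Process the batch for the shortest time that clears contaminants, beginning with 2 minutes.
7. Warm the supernatant for 30 minutes at room temperature, then centrifuge for 20 minutes at 25°C.
8. Redissolve the pellet cold. Assess purity on a gel and nucleic acid by A260/A280.

If recovery disappoints, cut the spin time before considering urea. If step 3 shows aggregation already complete at 4°C, however, a shorter spin is unlikely to help.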